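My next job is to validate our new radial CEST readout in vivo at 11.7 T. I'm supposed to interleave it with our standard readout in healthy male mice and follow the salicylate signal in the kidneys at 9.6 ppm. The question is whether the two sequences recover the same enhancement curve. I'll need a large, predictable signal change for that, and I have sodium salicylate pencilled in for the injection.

First I should change the injection to aspirin DL-lysine, 100 µL at 300 mM, given intravenously. That buys me about three times the renal contrast of equimolar sodium salicylate. With the weaker agent, a real disagreement between readouts could disappear into noise. My instinct says that a compound needing deacetylation before it signals must be slower, but its contrast actually builds faster and peaks no later.

I'll give both readouts identical saturation, 3 seconds at 6 µT, at ±9.6 ppm. I'll start before injection and continue for about 70 minutes. Each asymmetry curve gets its own baseline subtracted and is smoothed across about 20 images. Since smoothing can mask a brief delay, I'll keep the raw curves for timing checks.

The dose works out near 240 mg/kg of aspirin. I can't take its tolerability for granted, so I'll monitor the mice during and after scanning.

Both sequences should show a clear kidney peak at 30–40 minutes and flat muscle. I'll keep sodium salicylate for the phantom checks and book the animal sessions with aspirin DL-lysine.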